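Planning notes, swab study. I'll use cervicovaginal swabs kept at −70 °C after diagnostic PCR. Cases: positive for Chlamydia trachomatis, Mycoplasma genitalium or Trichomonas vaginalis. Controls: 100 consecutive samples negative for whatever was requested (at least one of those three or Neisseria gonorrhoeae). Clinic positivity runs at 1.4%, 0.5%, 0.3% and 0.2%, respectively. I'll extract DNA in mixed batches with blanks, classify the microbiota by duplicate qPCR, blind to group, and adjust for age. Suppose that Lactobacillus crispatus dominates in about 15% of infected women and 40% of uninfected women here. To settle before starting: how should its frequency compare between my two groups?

I should see L. crispatus dominance in about 15% of cases and 40% of controls.

What could undo this is that controls are negative only for the tests requested, so some may carry an infection nobody looked for. However, the four positivity rates sum to just 2.4%, and every control has been cleared of at least one organism. If untested women have broadly similar rates, I would expect at most about two infected women among the 100. That would lower the control frequency from 40% to roughly 39.5%, which is trivial beside a sampling margin of roughly ten percentage points either way. Even halving the gap would require half the controls to be infected. Both groups share storage conditions and extraction batches, and classification is blind, so handling should not favour either.

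The expectation stands. L. crispatus dominance should be clearly less frequent in cases, about 15% against 40%, giving a crude odds ratio of roughly 0.26, with precision depending on how many cases I collect.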